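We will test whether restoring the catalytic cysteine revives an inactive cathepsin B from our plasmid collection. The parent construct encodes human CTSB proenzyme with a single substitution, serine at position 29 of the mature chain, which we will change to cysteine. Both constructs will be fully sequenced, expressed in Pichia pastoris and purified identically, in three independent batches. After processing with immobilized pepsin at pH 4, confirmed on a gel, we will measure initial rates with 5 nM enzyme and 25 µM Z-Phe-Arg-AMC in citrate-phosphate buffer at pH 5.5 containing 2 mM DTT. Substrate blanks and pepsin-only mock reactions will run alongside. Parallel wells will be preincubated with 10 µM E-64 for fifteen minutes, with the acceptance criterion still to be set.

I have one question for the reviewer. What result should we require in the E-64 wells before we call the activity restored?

Position 29 of mature cathepsin B is the catalytic nucleophile, so the proposed change recreates the wild-type enzyme. E-64 alkylates that same thiol. At 10 µM it is in two-thousandfold excess over enzyme, and fifteen minutes at pH 5.5 is far longer than the reaction should need. The 2 mM DTT will keep the cysteine reduced without appreciably consuming the inhibitor, whose epoxide reacts poorly with simple thiols. There is consequently no reason to expect or accept partial inhibition.

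Z-Phe-Arg-AMC is cleaved by other proteases, but the design deals with the plausible sources. Leached pepsin is an aspartic protease, would be insensitive to E-64, and would show up in the mock reactions. Pichia serine proteases could cleave after arginine, but should also resist E-64. Any host enzyme that was sensitive should appear in the identically purified serine parent as well, and three independent batches make chance contamination of only the revertant unlikely.

The parent might also look inactive simply because it cannot remove its own propeptide. Processing both proteins with pepsin and confirming this on a gel removes that ambiguity, while full sequencing excludes a second mutation. Any trace of activity from the serine enzyme itself should be tiny and unaffected by E-64.

The authors should require essentially complete inhibition, which I would define as at least a 95% fall in the blank-subtracted initial rate in each of the three batches, leaving rates at or near those of the parent and mock reactions. The exact percentage is a convention that allows for noise in nearly flat traces. It applies to an uninhibited rate that stands clearly above those same controls.

I am very confident that a properly folded revertant will meet this criterion, and meeting it would justify calling the activity restored. The experiment should proceed as designed.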